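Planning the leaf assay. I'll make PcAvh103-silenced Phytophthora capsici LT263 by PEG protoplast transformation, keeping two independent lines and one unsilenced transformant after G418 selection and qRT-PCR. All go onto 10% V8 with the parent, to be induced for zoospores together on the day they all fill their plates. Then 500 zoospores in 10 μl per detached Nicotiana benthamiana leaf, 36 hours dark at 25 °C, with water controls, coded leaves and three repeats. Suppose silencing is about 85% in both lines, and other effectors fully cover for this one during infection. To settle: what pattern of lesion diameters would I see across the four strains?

If other effectors fully cover for PcAvh103, losing 85% of its transcript should cost the pathogen nothing in the leaf. So I need to ask what else separates the silenced lines from the strains I'm comparing them with.

My first thought is general fitness. Protoplasting, regeneration, G418 selection and DNA integration can leave a line sluggish, and that would shrink lesions whatever the effector does. The unsilenced transformant shares those treatments, so it accounts for any common cost, but damage peculiar to one clone wouldn't cancel. To mimic a silencing phenotype, though, both independent lines would have to be appreciably impaired while the control was spared. That could happen if silencing itself hurt growth, but a secreted effector that acts in the host is unlikely to be needed for basic hyphal growth. The cultures also go onto V8 together, so a marked lag would be visible, and I can note colony diameters before they reach the edge. I have no particular reason to expect sickly lines here.

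Then I wonder whether 500 zoospores means the same dose for every strain. Inducing together matches the timing, and counting removes differences in spore yield, though not in viability. A small difference in germination would only slightly delay a lesion whose diameter mostly reflects later hyphal spread. It would probably take a substantial loss of viable spores to show at 36 hours, and freshly released, identically handled suspensions make that unlikely.

I therefore expect similar lesion diameters in all four strains. Both silenced lines should overlap the parent and the unsilenced transformant, with ordinary leaf-to-leaf scatter and no consistent ranking across repeats, while water controls should have no lesions. That would show that this degree of silencing has no detectable virulence cost in this assay, although the pattern alone couldn't distinguish redundancy from the remaining 15% of transcript being enough.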